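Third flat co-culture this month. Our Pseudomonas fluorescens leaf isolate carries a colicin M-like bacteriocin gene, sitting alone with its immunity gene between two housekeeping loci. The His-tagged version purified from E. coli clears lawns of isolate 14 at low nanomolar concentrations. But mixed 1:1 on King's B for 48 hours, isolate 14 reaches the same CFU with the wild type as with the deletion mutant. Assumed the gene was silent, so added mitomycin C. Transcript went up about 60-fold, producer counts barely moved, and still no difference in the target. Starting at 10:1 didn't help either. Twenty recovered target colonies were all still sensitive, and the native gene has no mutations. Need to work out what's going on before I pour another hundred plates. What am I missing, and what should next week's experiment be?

My best bet is that the bacteriocin is made but never gets out. Colicin M-like proteins generally lack a secretion signal and depend on lysis, often borrowed from a prophage or tailocin cluster. Your locus has no lysis genes, and steady producer counts in mitomycin C suggest little lysis. Purifying from E. coli bypassed that step.

Next week, dry an established co-culture and let it regrow. Drying frees the related syringacin M, probably from dying producers, though your isolate may differ.

- Mix isolate 14 1:1 with wild type or mutant, all washed and at OD600 0.01. Spot 5 µl onto 6 mm filter discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂ to aid activity.
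- After 16 hours at 28 °C, dry the discs for four hours at room temperature in an open dish sealed in a container holding saturated MgCl₂. Keep undried controls. Adjust drying time until producer counts fall roughly 100-fold.
- Transfer unrinsed to fresh overlays and count both strains 48 hours after spotting. Look for fewer targets with wild type than mutant, only on dried discs.

Alongside, compare activity inside and outside the cells. Grow wild type and mutant in King's B to OD600 0.3, split with and without mitomycin C, and follow OD for six hours. Sonicate washed pellets in a tenth of the original volume, and filter these and the supernatants. Spot 5 µl of fivefold dilutions on isolate 14 on King's B, allowing for the concentration difference. Include purified protein, alone and preincubated in mutant supernatant.

The possible outcomes, likeliest first, are these:

1. If wild-type lysate kills but its supernatant and the mutant lysate do little, release is the bottleneck. Should drying fail, search for holin and endolysin genes and, if present, titrate mitomycin C until OD falls. Otherwise, put an inducible lysis cassette into both backgrounds and compete them under partial induction.
2. If neither fraction kills but purified protein does, too little active protein accumulates. Check a natively tagged copy by western blot, and try plasmid expression.
3. If purified protein fails only after preincubation, suspect secreted proteases such as AprX, and try a protease mutant.
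4. If purified protein fails on King's B, the receptor may be poorly expressed there. Compete on the medium where it originally worked.

Hold off on the hundred plates. If drying works, follow up on leaves with wet and dry cycles.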